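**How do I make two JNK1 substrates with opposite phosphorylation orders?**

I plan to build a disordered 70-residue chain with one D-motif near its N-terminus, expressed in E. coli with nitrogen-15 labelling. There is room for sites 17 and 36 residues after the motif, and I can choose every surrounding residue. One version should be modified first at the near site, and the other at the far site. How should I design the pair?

**Best answer**

You can vary both where each target sits and what it is made of. When an enzyme holds a floppy chain, targets at quite different distances may be about equally accessible, so their local chemistry can matter more than their spacing.

The D-motif is your attachment point, and both positions lie within the stretch, roughly 13 to 43 residues downstream, where distance can make little difference to JNK1. Try to set the order by spacing and you risk two constructs with much the same behaviour. What mainly sets it there is the acceptor, with serine faster than threonine, together with the flanking sequence.

Put serine at 17 and threonine at 36, each followed by proline, and give them matching flanks. For the second version, exchange only the two acceptors. Keep both downstream, because upstream sites are very slow and may never finish.

Clean reversal is an inference, and findings differ between labs, so test both versions. Follow them by time-resolved NMR, assign the peaks using single alanine mutants, and fit occupancy to 1 − exp(−kt). Confirm that both sites approach completion, and calculate the rate ratio for each construct. A ratio of 10 leaves the late site 21% occupied when the early one reaches 90%. If your flanks cannot match exactly and reversal fails, exchange the acceptors together with their flanks.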